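Native ion mobility mass spectrometry is meant to report the shapes of proteins. I read that its buffer salt can change those shapes. In a disordered chain held compact by opposite charges, dissolved ions screen the attraction and the chain spreads out.

I also read that citrate-phosphate, used to stop yeast cultures turning acid, can stall the start of growth at neutral pH. That effect is unexplained, so all I can say the two share is a plentiful additive that influences the outcome.

Now for my own job.

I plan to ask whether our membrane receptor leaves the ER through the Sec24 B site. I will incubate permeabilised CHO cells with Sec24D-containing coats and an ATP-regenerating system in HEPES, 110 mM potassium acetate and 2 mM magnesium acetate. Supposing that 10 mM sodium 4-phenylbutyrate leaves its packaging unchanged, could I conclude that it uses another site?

I would be trusting a null result obtained in a large, constant excess of something else. Even slight binding by that substance could mute the response.

My additive is acetate, and my readout is cargo capture. Acetate binds the very arginines that recognise carboxylates on export signals and 4-phenylbutyrate. My control would probably be partly blocked already, and I might dismiss a real B-site cargo.

The spectrometrists lower their total salt, but my concern is one particular anion, so I will substitute chloride. Reactions will use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. The last cell wash and coat stocks will be chloride-based, and controls will get 10 mM NaCl. I will interpret an unchanged receptor only if p24 packaging roughly halves alongside it.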